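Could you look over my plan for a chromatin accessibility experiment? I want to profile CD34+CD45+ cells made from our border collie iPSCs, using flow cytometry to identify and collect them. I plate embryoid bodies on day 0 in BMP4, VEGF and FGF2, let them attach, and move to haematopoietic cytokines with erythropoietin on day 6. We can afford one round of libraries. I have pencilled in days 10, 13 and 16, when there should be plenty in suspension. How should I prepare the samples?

Double-positive cells in these dog cultures are short-lived: they are most evident on days 6–7 and can vanish by day 9. All three of your dates could miss them. Suspension cells keep multiplying afterwards, but they become mostly erythroid, so their number is a poor guide.

Move the collection to day 7, even though that is only a day after adding cytokines. Before buying libraries, run an inexpensive CD34/CD45 stain on each of days 5–9. Examine supernatant and attached cells separately, and calculate viable count × double-positive fraction for each. This matters because the timing comes from one protocol and apparently one line, and the best fraction to harvest is unknown.

Use the peak yield to decide how many wells your libraries require. Keep the floating cells at the day 6 feed, and include the gently dissociated layer unless your pilot argues against it. Sort live, single CD34+CD45+ cells, reserving some for a 14-day methylcellulose assay. Interpret the profiles as those of apparently primitive progenitors.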